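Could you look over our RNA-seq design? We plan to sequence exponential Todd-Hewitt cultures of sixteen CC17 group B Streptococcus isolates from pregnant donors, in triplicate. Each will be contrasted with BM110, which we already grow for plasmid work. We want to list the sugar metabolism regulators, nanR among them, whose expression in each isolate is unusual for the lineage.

In CC17, nanR transcript abundance depends on whether a strain carries SagCOH1II. This restriction-modification system raises nanR mRNA by methylation and also obstructs transformation. Roughly nine in ten isolates have it, but BM110 does not, so your contrasts would make ordinary isolates look high for nanR.

Before preparing libraries, search every assembly for the system, with COH1 as the positive control, and add carriage to your sample sheet. Harvest at the same OD600 and compare carriers with noncarriers. Add triplicate COH1 cultures and make them the reference level in your contrasts.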